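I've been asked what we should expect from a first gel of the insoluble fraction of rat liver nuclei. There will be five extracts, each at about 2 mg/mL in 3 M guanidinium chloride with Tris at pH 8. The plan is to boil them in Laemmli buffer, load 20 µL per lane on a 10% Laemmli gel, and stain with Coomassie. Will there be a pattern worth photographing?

Two things in this mixture can't stay dissolved together, and they'll be sitting at the very place where separation begins. But a conspicuous deposit says little about where the analyte is. Whatever has already migrated away is free of it, and the remainder of the run depends on getting the obstruction out.

The pair here is guanidinium and dodecyl sulfate, so I expect white material in the wells. My instinct would be to predict blank lanes and abandon the run, which would be too gloomy. The likely explanation, though it isn't established, is that enough SDS-coated protein gets into the gel at the outset.

My forecast is therefore ugly wells and resolved, stainable lanes, with no cleanup, provided I handle the start properly. I can't promise complete recovery. All five are already matched at 3 M, so one volume of 5× buffer to four of extract gives 2.4 M at loading. I'll load soon after boiling and set 80 V. Only when I can see precipitate and the dye has passed into the stacking gel will I switch off and flush the wells, since going earlier could wash protein away. Then I'll refill the gel compartment with fresh running buffer and run to the end.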